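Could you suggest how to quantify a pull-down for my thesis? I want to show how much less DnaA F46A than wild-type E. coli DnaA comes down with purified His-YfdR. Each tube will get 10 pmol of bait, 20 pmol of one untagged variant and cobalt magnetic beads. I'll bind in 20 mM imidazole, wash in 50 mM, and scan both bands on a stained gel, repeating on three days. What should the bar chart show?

Plot net DnaA: the amount recovered with bait minus the amount recovered without it. Add a tube lacking YfdR for each variant, keep your inputs fixed as planned, and convert both proteins' bands to pmol using standard curves.

Don't divide by the YfdR band. On these beads, wild-type DnaA increases YfdR recovery and F46A doesn't, so wild type would get a bigger denominator and part of the mutant's shortfall would disappear.

Put net DnaA in the main chart, and show recovered YfdR, including a bait-only sample, in a second panel.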